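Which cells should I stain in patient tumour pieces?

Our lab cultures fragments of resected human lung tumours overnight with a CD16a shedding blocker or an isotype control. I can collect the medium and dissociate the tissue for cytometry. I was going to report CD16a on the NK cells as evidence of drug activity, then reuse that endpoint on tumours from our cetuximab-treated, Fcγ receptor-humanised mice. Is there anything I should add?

**Best answer:** Change both endpoints, because NK cells inside tumours can make a working blocker look inactive. Their surface CD16a depends on production and internalisation as well as cleavage.

For explants, compare treated and control fragments from each patient. Look for less soluble CD16a/b in the medium and stronger surface staining on non-neutrophil myeloid cells. NK staining may not respond consistently.

For the mice, use blood NK cells, which lose CD16a with cetuximab unless shedding is blocked. Tumour NK cells and macrophages can actually drop further under a combination that restrains growth. Those other processes are the likely reason, although that is unproven.

Stain fresh, red-cell-lysed blood cold with a CD16 clone that does not compete with your blocker. Gate live CD45⁺CD3⁻NK1.1⁺ singlets without myeloid cells, and calculate the percentage above a CD16 fluorescence-minus-one threshold. Establish that cetuximab alone reduces it relative to isotype, then ask whether adding blocker restores it.

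The supporting evidence covers few settings, so run a pilot, and repeat it if you change the opsonising antibody.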